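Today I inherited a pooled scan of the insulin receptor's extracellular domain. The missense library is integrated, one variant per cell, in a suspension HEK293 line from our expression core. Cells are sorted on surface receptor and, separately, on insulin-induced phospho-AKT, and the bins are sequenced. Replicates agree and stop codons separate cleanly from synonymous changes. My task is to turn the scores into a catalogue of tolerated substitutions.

Both sorts share one weakness, which is the host. Production cells may fold shaky receptors well enough that surface level and signalling both look normal. Stop codons fail everywhere, so their separation can't rule that out.

Every apparently tolerated substitution therefore stays provisional until I've rescreened it in a liver-derived line and an unrelated non-production line. If capacity is short, I'll start with glycosylation sites, cysteines and buried residues, and label the remainder unconfirmed.

The sublibrary needs wild type, nulls, benign variants, binding mutants and any known mild folding mutants. If a host lets those mild mutants through, I can't trust its passes. I'll match constructs, stimulation and both sorts, keep expression below saturation, and scale each host's scores as (variant − null)/(wild type − null), with cutoffs from its own controls.

“Tolerated” will require passing in both new hosts. Double failures are damaging, and disagreements are host-dependent. There is little evidence on how common hidden defects are, so I'll plot the old scores against the new to find out here.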